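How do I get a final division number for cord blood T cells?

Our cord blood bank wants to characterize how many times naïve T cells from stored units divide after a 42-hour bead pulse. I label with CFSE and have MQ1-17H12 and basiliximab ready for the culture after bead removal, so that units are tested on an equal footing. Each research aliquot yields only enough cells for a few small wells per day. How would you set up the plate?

Best answer: Use both antibodies, but give those wells IL-2 too. Blocking alone starves activated cells of a survival signal, and your small samples could be nearly empty by the time division finishes.

Start with MQ1-17H12 at 5 µg/mL, basiliximab at 1 µg/mL, and human IL-2 at 31.6 U/mL. Yes, that outstrips the neutralizing capacity. In briefly activated human naïve cells with CD25 blocked, it nevertheless improves survival without adding divisions.

This is one laboratory's recipe, and cord cells may respond differently, so spend a spare unit on validation. Split washed cells among the full mixture, antibodies alone, and medium alone. Take absolute live counts at replating and daily for four days. For each generation i, compute C_i = count/2^i. The sum tracks survival, and the peak of Σ(i × C_i)/ΣC_i is the number you want.

Adopt the mixture if it preserves more late cohorts than antibodies alone, with the same Myc decline and the same division wherever both are measurable. Titrate IL-2 downward if division runs higher. Avoid ranking units for survival from supplemented wells alone, because these can conceal differences in IL-2 production.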